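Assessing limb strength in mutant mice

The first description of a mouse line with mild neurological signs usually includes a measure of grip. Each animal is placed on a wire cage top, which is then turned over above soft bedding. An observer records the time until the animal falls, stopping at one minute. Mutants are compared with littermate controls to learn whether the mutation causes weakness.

An early fall is informative, but a long hang is ambiguous. A grid supplies many holds and requires no movement, so an impaired mouse can remain in place with hind paws hooked and tail wound around a bar. Even a well-powered comparison can therefore miss a large deficit.

Film the first animals with feet and tail in view, and score time moving, hooking and wrapping. If the genotypes hold on differently, or most animals last the minute, proceed to a single metal rod. It should be 3 mm thick and about 90 cm long, mounted between posts roughly 60 cm above padding. To escape, the mouse must raise its hindquarters and travel upside down.

Over three 60-second trials, record latency, hind paw lifting and travel. Reaching a post is a success, however quickly it happens. Compare each trial separately, allowing unequal variances or censoring frequent successes.

This approach rests on limited, partly qualitative evidence, so confirm that most controls master the task and that the footage supports the timings. The rod measures coordination and trunk control along with strength.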